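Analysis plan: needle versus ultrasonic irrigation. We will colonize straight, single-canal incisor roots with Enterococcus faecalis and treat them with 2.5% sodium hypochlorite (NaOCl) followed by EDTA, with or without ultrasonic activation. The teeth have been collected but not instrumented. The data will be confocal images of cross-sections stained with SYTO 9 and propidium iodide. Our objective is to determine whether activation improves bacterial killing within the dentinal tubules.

Red/total fluorescence will not serve as our measure of killing. NaOCl, particularly with EDTA, erodes dentin and can make it stain red without bacteria. This signal weakens away from the canal, so greater erosion could pass for better disinfection. Neither rinsing nor thiosulfate repairs the damage. Because the evidence is mostly qualitative and no correction factor exists, we will measure the background ourselves.

1. Preparation will exclude NaOCl entirely. We will instrument under saline, remove the smear layer with sonically activated 17% EDTA, and rinse with ultrapure water. A pilot will establish the shortest EDTA exposure that opens the tubules.

2. Each arm will include uninfected roots given its complete treatment, imaged with identical settings at matching depths and root levels. These estimate that arm's background, which saline controls cannot do. Untreated infected and uninfected roots will also be included.

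3. At high magnification, only bacterial signal within tubules will count. Diffuse matrix staining and rings around tubules will be excluded. These criteria must find almost no killing in uninfected roots. If the signals prove inseparable, we will declare fluorescence confounded and culture parallel roots.

4. On coronal, middle and apical sections, eradication area will equal the outlined zone of dead bacteria minus the lumen. Colonization will be measured likewise from green signal in infected controls. Depth alone is unsuitable because sclerosis restricts mesiodistal penetration.

5. Each section will be divided into 16 equal sectors. Survival will be the fraction of evaluable sectors with green bacteria inside the zone reached by irrigant.

6. Models will include treatment, root level and sclerosis grade, with a random intercept for tooth. Skewed areas will be log-transformed, sector counts modeled as beta-binomial, and arms compared at matching levels.

Area and survival will be reported together as exploratory outcomes, limited to straight canals and a single species.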